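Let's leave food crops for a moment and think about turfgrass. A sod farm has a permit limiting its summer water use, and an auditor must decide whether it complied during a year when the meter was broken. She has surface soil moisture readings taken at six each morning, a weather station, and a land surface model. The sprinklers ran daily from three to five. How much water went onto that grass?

A rushed calculation could accuse an innocent grower. Spread the water over twenty-four hours, tune the amount to match the readings, and you may get about half again what was used.

Why? Partly, she measures just after watering. But a model's soil can also stay drier on average under constant drizzle, probably because more evaporates. Your fit makes up the shortage with water nobody pumped. One hundredth of a cubic centimeter per cubic centimeter can move the answer twenty percent or more. And your weekly estimates can still correlate beautifully with the truth.

So water the model from three to five. Try about a hundred amounts over roughly twenty days, weighting each by exp(−Σ(observed − simulated)²/(2σ²)), where σ is the measurement error standard deviation. Normalize, average the water inputs with those weights, subtract rain, and resample the states for the next period.

Labs disagree about how widely this effect holds, so test it for turf. Simulate a season whose total you know, recover it under both schedules, and compare totals before judging anyone.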